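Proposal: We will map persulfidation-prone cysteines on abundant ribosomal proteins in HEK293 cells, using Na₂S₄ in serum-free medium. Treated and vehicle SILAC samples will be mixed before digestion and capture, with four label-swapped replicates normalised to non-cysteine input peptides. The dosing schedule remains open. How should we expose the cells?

Review: Uneven bead recovery is the standard objection, but mixing before capture answers it. The convenient schedule is a single short pulse, and short pulses can disappoint when a reagent must be converted before it reacts. That is probably why half an hour of NaSH or Na₂S can leave HEK293 sites almost unchanged, making susceptible cysteines seem unresponsive. Results with those salts vary between labs, so anyone using them should pilot them beside a polysulfide.

That explanation requires a donor that cannot modify reduced thiols itself. Yours is already a polysulfide and reacts with them directly, so there is no conversion to wait for.

Use the ordinary pulse, 200 μM for 30 minutes, and quench with trichloroacetic acid. Your planned vehicle comparison should show most quantified peptides rising. Keep cysteine-containing peptides measured in at least three replicates, and call sites at a 1.3-fold increase with p ≤ 0.05.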